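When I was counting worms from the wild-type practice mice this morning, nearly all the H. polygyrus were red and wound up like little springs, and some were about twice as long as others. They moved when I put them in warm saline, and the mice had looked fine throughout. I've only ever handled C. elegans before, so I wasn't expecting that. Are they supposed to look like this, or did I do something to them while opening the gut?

Yes, they're supposed to look like that, and you haven't done anything to them. Healthy adult H. polygyrus are red and tightly coiled, and they use those coils to hold on around the villi. Movement in warm saline confirms that they were alive, and it's normal for mice to look well with a routine infection.

The size difference is sex. Females are roughly twice as long as males, and under a dissecting microscope you can see their eggs and pointed tails. Males end in a small fan, the copulatory bursa.

When counting, tease any knots apart gently with fine forceps, because a small male is easily hidden in a female's coils. Most will be in the first part of the small intestine, so give that mucosa a second look before discarding it.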